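Read hastily, correlated green and red indicator signals would mean coupled biology. But the LED meant for the red indicator can leak violet light, exciting the green one, whose glow enters the "red" frames through a shared filter. I take from this that a channel collects every emitter that reaches it, whatever its label.

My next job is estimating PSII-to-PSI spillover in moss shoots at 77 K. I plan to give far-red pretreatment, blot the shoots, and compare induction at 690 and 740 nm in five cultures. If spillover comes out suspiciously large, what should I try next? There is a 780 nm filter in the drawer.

My PSI channel corresponds to the red frames, and PSII to the green indicator. Its direct emission would exaggerate the coupling I'm after. The imagers can block their leak with an extra filter, but my emissions truly overlap.

In flowering plant leaves, PSII's tail outlasts the PSI band, so purity peaks near 750 nm and worsens beyond. I suspect moss is similar, but its optimum needs finding.

So I'll first measure Fv/Fm at 690 nm and in 10 nm steps over 730–780, along with the Fm spectrum. PSI detection goes wherever Fv/Fm is lowest. I'll fit the residual PSII share as a sloping line divided by Fm, and use that correction only if it reproduces the observed curve.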